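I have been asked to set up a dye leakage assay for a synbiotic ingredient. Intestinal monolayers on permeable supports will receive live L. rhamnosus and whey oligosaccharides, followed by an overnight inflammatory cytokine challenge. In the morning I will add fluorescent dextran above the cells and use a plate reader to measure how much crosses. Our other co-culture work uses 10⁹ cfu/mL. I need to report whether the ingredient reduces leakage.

The detector is new, but I am still leaving live lactobacilli and sugars on an epithelium overnight, so the starting density could decide the answer. In resistance assays on T84 cells with toxin A, this pairing protects best at 10⁵ cfu/mL and not at all above 10⁷. Nobody knows why. That peak isn't established for cytokines and dextran, so I need my own curve before I trust a negative result at 10⁹.

I'll make tenfold dilutions covering 10⁴ through 10⁹ and test each with and without 5 mg/mL of a lactose-depleted whey fraction. The whole series gets challenged. Optimizing the bacteria by themselves would be a poor shortcut, because in the resistance assay they protect weakly and prefer a hundredfold heavier inoculum.

The bacteria will go directly on the cells, with antibiotics omitted. I'll begin with 2 hours of pretreatment and about 20 hours of challenge, checking that the cytokines clearly increase leakage in that time.

I'll need untreated wells, cytokine-only wells, sugars with cytokines, and a positive reference. I can try 20% MRS broth as the reference, though I must verify it against this challenge. I'll also check whether broth carried in with the bacteria protects, and try washing them if it does.

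Acidity alone is no reason to drop a dose, as protective cultures reach about pH 5. Fluorescein is sensitive to pH, however, so I'll read samples and standards in the same buffer. For each inoculum, I'll calculate protection as cytokine-only flux minus treated flux, divided by cytokine-only flux minus untreated flux. A tight monolayer without cytokines tells me nothing about that quantity.

If nothing but the reference reduces leakage, I'll revisit the oligosaccharide dose or the pairing. Otherwise, I'll retain 10⁹ only if it does as well as the lighter inocula, and confirm and adopt a lighter one if that does better.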